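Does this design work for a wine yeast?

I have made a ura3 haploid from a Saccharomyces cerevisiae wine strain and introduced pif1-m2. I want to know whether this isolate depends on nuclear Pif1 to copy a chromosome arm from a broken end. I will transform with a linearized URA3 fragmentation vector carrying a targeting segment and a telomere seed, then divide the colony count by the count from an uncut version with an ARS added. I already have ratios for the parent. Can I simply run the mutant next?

Best answer: Get a second circular plasmid first, and plan to repeat the parent.

Your uncut vector needs no repair, but it still carries the telomere seed. Such a circle can give no transformants in pif1-m2 cells that an ordinary centromeric plasmid transforms successfully. Pif1 acts on telomeric DNA, so the repeats may hinder establishment or maintenance of the plasmid. With zero control colonies you have no ratio, and with too few you get an inflated ratio that can hide a repair defect. Heavier plating is unlikely to rescue the design.

The evidence covers only one vector in S288C, and the mechanism is untested, so check your isolate as follows.

1. Choose a URA3 CEN/ARS plasmid with no telomeric sequence.
2. Pilot both circles in parent and mutant. Plate all of the mutant transformation that receives the seed-bearing circle, undiluted. Try several dilutions for the rest, because the seed-free plasmid may give more colonies even in the parent.
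3. Examine the raw counts. If both circles fail, check competence and selection. If only the seed-bearing circle fails, and only in the mutant, suspect a plasmid incompatibility, which tells you nothing about repair. Testing the same backbone without the seed would show whether the seed is responsible.
4. For the assay, split each competent preparation. Give one portion 100 ng of linear vector and another 100 ng of seed-free plasmid.
5. Divide each count by the fraction plated. Then divide the corrected linear count by the corrected seed-free count to obtain break-induced replication efficiency.
6. Do this for both strains in at least three independent experiments.

Keep your old parental ratios out of that comparison. A control that transforms better lowers every ratio, so mixing controls could create an apparent defect. Your original circle remains usable only if its yield relative to the seed-free plasmid proves similar in both strains.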